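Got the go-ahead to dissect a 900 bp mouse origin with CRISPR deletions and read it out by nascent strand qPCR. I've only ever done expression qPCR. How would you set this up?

I'd first prove that you can measure the intact origin, then delete all 900 bp, and only dissect further if that lowers the signal. Aim for at least fivefold enrichment over background in three wild-type preps, since partial effects are hard to see below that.

- Design the assays before the guides. Use 80 to 150 bp amplicons, with one just outside each end of the full deletion so they survive in every clone. Add two background sites at least 10 kb away and an unedited origin elsewhere.
- Make deletions with paired Cas9 guides, starting with the whole region and then three roughly 300 bp pieces. Keep two or three independent homozygous clones each, plus unedited clones. Sequence the junctions and check copy number, because a larger deletion on one allele can masquerade as homozygosity.
- Start each prep with about 100 million exponentially growing cells. Extract gently with DNAzol, heat-denature, and run a neutral 5 to 30% sucrose gradient. Collect 0.5 to 2 kb, which excludes Okazaki fragments.
- Phosphorylate with T4 kinase and digest overnight with lambda exonuclease, doing at least two rounds. Keep everything RNase-free, because the RNA primer is what protects nascent strands. Treat a control aliquot with RNase beforehand, which should abolish enrichment.

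Unlike expression qPCR, there's no reverse transcription or housekeeping gene. Quantify each amplicon against a standard curve of that line's genomic DNA with 90 to 110% efficiency, divide by background, then express that relative to the unedited origin to correct for prep quality. Run triplicate wells and three independent preps, always with wild type alongside. Expect late Cqs, and keep genotyping products away from your setup bench.

Deletions bring flanking amplicons closer to any remaining start sites, and even 200 bp can make a shortened origin look stronger. If yours has G-quadruplex motifs, compare alleles at the same distance downstream of the last retained motif on the G-rich strand, within about 20 bp. Deleting 300 bp between motif and amplicon therefore needs a new pair 300 bp further out, while unchanged spacing needs none. Initiation may not stay anchored to the motifs, so compare several positions before ranking alleles, and tile a few kilobases either side before declaring the origin dead.

If you have F1 hybrid cells, heterozygous deletions with allele-specific assays give you an excellent internal control. For dozens of variants, a recombinase landing pad is quicker than repeated editing.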